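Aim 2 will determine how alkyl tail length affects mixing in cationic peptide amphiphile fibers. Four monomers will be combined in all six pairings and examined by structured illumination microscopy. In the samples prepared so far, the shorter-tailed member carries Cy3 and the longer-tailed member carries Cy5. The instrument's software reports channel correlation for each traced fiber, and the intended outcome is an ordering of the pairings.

Higher resolution cannot remove dye effects on assembly, which may differ among pairings. We will therefore image both dye assignments, requiring eight conjugates and twelve co-assemblies, and report their distributions separately. Imaging will be excluded from ranking if reassignment changes the order or produces shifts comparable to between-pair differences.

The primary, qualitative ranking will require agreement between two assays of unlabeled fibers. These are deviation of plateau circular dichroism from the mole-weighted pure signals, and convergence of the monomers' hydrogen/deuterium exchange kinetics by mass spectrometry.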